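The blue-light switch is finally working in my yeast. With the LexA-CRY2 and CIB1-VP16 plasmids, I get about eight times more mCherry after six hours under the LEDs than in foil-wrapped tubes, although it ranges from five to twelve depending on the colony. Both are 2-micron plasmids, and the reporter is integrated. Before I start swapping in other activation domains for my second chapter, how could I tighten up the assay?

I'd integrate both constructs as single copies, because 2-micron copy number varies widely and is the likeliest source of your spread. CEN/ARS plasmids are a quicker, slightly noisier alternative. If the signal drops too far, use a stronger promoter. Ideally, make one parent strain carrying the reporter and LexA-CRY2, then put every CIB1 fusion into the same locus.

- Start cultures at an OD600 of about 0.1 from log-phase, dark-grown precultures, and handle them under dim red light, since room light can activate CRY2.
- Fix the LED distance and pulse schedule, measure intensity at each position, and check that lit and wrapped tubes stay at the same temperature.
- Read median fluorescence by flow cytometry if you can. An hour in the dark with 100 µg/ml cycloheximide first lets mCherry mature.
- Run three or four transformants on three days, including VP16 as your reference, CIB1 without a domain, and cells without mCherry.

Report light and dark values separately, after subtracting autofluorescence. If your existing data vary mostly in the dark values, much of the spread may just come from dividing by a small number.

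Before the swaps, run one intensity series and choose a setting that gives about half the maximum VP16 signal, so stronger domains have room to show. A common epitope tag will also help you distinguish weak domains from poorly expressed ones.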